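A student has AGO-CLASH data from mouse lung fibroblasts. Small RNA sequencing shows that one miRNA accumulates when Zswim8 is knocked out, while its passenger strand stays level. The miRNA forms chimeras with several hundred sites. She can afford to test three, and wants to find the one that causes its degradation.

**What stands out here?** These are mammalian chimeras, whose counts reflect expression, binding and ligation but poorly predict degradation.

**Which bound sites qualify?** Keep UTR or noncoding sites with perfect seed matches, at most seven consecutive mismatches afterward, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores.

**Which three should she test?** She should take those with the most negative binding energy to the miRNA's 3′ region alone, since that pairing usually drives degradation. Labs report mixed results, so she should check that known triggers rank highly.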